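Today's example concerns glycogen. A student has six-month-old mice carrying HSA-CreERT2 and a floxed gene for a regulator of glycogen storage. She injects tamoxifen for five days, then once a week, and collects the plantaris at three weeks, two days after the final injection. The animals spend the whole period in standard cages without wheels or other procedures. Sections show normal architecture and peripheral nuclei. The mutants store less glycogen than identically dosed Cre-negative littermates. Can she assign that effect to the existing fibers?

Data like these come about because tamoxifen lets CreERT2 enter the nucleus in whichever cells are making it at the time. The skeletal actin promoter determines which cells those are, and in resting adult muscle they are the fibers.

Now, when would those weekly injections worry us? They would if overload, injury or hard training had woken the satellite cells. Their progeny switch on skeletal actin as they differentiate, and they appear to undergo deletion too, probably before they fuse. A progenitor problem can then masquerade as a fiber problem. In that kind of experiment, we stop dosing about two weeks ahead of the stimulus and measure whatever expression the incoming nuclei bring back.

But look at how these animals lived. They were fully grown, they stayed in ordinary cages, and their muscle shows no regeneration. Their satellite cells were overwhelmingly quiescent, and background fusion over three weeks is slight. There was no appreciable pool of differentiating cells for the drug to act on. Her schedule is fine.

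So she proceeds in the normal way. First, she confirms recombination in muscle DNA, remembering that nonmuscle cells will still supply some intact allele. Second, she checks that the protein has gone, since a stable protein can outlast its gene. Third, she normalizes glycogen to tissue mass, using samples taken at the same time of day and in the same feeding state. Fourth, she compares the genotypes with each mouse as one observation. Both groups received tamoxifen, so the drug's own effects are controlled. If the difference holds, she reports it as a consequence of deleting the gene in existing fibers. She needs no washout cohort and no correction for added nuclei.

Should you ever add overload to such a project, know that the evidence for progenitor deletion is slim and differs among laboratories. You would check it by testing sorted, differentiating myogenic cells for recombination three to seven days in. For today's question, she can go ahead and write up her result.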